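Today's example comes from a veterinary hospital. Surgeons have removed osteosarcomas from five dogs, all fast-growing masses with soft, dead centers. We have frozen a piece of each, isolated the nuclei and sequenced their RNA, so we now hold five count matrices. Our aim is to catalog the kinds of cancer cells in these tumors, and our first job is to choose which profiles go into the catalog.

Those dead centers should change your filter. Tissue dying inside the animal can yield mitochondria-rich nuclear profiles, so the customary 5% mitochondrial limit could discard most of a sample, cancer cells included. Start near 50% instead, treating that as a provisional figure borrowed from human tumors. Then cluster, and examine any mitochondria-rich group for lineage markers and copy-number changes. Keep it if its cells are identifiable, its RNA is sound and tissue evidence, such as cleaved caspase-3 staining, shows death preceding isolation. Drop clusters with few genes and no recognizable lineage.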